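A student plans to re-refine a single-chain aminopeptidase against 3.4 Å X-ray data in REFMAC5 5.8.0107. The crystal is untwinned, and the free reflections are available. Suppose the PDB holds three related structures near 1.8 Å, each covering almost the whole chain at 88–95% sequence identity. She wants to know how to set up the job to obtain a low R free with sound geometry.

**1. Which basic settings should she use, and why?**

She should set MAKE HYDROGEN NO and keep automatic X-ray weighting. Riding hydrogens look harmless because they are positioned from their parent atoms and add no refined parameters. Yet in REFMAC5 refinement of single-chain proteins at worse than 3 Å, they usually raise R free by about half a percentage point. The cause is unknown, as is any cost of omitting them in clashes or geometry. Tuning the weight by hand also usually gives a slightly higher R free.

**2. How should she use the related structures?**

Homologues need at least 75% coverage and identity, preferably above 85% identity, so all three qualify. She should proceed as follows.

- Start with the homologue that has the smallest sum of global and local r.m.s.d. to her model.
- Generate ProSMART restraints with `-restrain_all -side -sigmatype 0`.
- Run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
- Refine the output for 20 cycles with jelly-body restraints, using RIDG DIST SIGM 0.01 and no external restraints.

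Keeping the runs separate matters. This sequence gives the lowest R free more often than applying both kinds of restraint together or either alone.

**3. How should she choose the final model?**

No protocol wins for most structures, so she should also try other homologue sets, hydrogen-bond restraints and jelly-body restraints alone. LORESTR automates this comparison. The best R free often does not coincide with the best geometry, so she should rank the results by Q-score, which combines R free with MolProbity percentile. She should run every candidate without hydrogens and with automatic weighting, then keep the aminopeptidase model with the lowest Q-score.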